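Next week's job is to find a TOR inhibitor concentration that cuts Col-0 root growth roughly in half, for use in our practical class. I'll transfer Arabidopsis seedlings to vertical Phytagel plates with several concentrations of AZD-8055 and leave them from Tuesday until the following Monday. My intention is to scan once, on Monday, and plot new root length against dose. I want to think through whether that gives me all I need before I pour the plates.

A single scan misleads when a drug's effect wears off partway through the run. That happens with 10 µM rapamycin on Phytagel, where wild-type Arabidopsis roots are inhibited for a day or two and then recover, leaving almost no difference after six days. For that experiment I would mark the tips daily and divide each day's growth by the solvent control's growth on the same day.

My plates will contain AZD-8055, though. It also targets TOR, but by a different mechanism, and its inhibition of wild-type roots holds steady. There will be no stretch of recovered growth to water down the result, so total growth is the right measurement. Scoring just the first day could even be worse, since low doses of a stable inhibitor take longer to reach their full effect.

The ordinary procedure will do.

1. I'll spread the doses around 0.6 µM, where I expect growth to be about halved. A series of 0, 0.1, 0.3, 0.6, 1 and 3 µM should bracket it.
2. I'll bring DMSO to 0.1% in every plate, including those without drug, so that the solvent doesn't vary with dose.
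3. On Tuesday I'll distribute seedlings of similar size among replicate plates and mark each tip on the back. That mark lets me exclude root made before treatment.
4. On Monday I'll scan the plates and trace each root from its mark to its tip.
5. I'll divide mean new growth at each dose by mean new growth on solvent, plot that fraction against concentration on a log scale, and read off where it crosses 0.5.

I'm booking the scanner for Monday only, and the class will use the concentration that comes from that curve.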